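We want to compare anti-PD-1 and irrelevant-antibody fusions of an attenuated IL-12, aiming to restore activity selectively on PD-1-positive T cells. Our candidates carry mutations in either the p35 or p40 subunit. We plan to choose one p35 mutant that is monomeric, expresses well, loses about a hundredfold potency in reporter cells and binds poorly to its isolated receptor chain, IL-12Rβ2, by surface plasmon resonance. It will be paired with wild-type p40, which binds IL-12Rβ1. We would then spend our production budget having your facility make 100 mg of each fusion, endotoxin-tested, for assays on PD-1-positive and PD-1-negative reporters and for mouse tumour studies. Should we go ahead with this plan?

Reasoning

A hundredfold loss of potency shows that the mutant is attenuated, but the project needs attenuation that PD-1 binding can reverse. Anchoring raises the cytokine's local concentration at the cell surface. That can compensate for weak binding, provided the receptor complex still signals properly once assembled. None of the selection measurements tests this.

Here, wild-type p40 can engage IL-12Rβ1, while mutant p35 must recruit IL-12Rβ2, the chain that provides the STAT4 docking site. If the mutation merely lowers occupancy, tethering may rescue it. If it leaves the complex misaligned or too short-lived, more local cytokine may achieve little. Moreover, once p40 has bound, recruiting the second chain is already a step within the membrane, so another anchor may add less than expected. A p40 mutation could be easier to rescue because PD-1 would replace the weakened initial capture, though I cannot rank the subunits confidently. Poor binding to an isolated chain does not distinguish these cases.

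Geometry adds related uncertainty, since the antibody and linker must let IL-12 reach both chains while attached to PD-1. Only the actual fusion can reveal that. Aggregation and endotoxin concern me less, given the selection for monomeric, well-expressed protein and the planned testing. The irrelevant-antibody fusion is also a suitable control for size and general fusion effects.

The order of spending is therefore what matters. Reporter curves need only micrograms, yet the first test of selective rescue would come after the budget had gone on 200 mg built around one mutant.

I would hold the large production run. There is a substantial risk that the two fusions would prove similarly weak, although failure is far from certain. Make small batches of several p35 and p40 mutants in both antibody formats, and compare full dose responses on PD-1-positive and PD-1-negative reporters. Then commit the 100 mg batches to the pair showing strong PD-1-dependent recovery with low untargeted activity.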